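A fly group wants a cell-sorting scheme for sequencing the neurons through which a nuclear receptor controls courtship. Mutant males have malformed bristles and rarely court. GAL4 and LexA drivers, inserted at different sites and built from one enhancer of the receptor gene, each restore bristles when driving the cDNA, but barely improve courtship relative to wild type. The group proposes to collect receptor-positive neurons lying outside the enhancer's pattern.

**1. What assumption decides which cells get sorted?**

The group assumes that failed rescue means missed neurons. Yet the enhancer fragment could itself depress courtship while leaving bristles normal. Both drivers contain it, so their agreement cannot exclude this. The sort might discard exactly the neurons that matter.

**2. What should be measured before booking the sorter?**

Score courtship in males with a normal receptor gene, one driver and no effector, matching the rescue's copy number. Compare each line with driverless males of the same background. If both court poorly, suspect the fragment and treat the failed rescues as uninformative about location. Evidence for such interference is narrow, so this test has to decide.

**3. If both drivers interfere, how should cells be chosen?**

Take a sparse driver from an unrelated locus, verify its overlap with the original neurons, and confirm that it is harmless alone. Repeat rescue and knockdown without the suspect fragment anywhere in the genotype. If rescue is complete and knockdown reduces courtship, sort that driver's receptor-positive cells.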